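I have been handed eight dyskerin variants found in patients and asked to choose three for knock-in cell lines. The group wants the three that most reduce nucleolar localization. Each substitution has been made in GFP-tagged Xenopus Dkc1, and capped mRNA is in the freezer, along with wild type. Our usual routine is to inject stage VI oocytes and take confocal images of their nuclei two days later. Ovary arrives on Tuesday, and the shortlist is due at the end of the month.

My ranking depends on wild type giving a signal that a variant can lose, and in oocytes I should not expect one. Their nucleoli are built long before I inject. Tagged dyskerin enters the nucleus but does not detectably collect in them, although its partners Gar1 and Nhp2 do. Probably the existing complexes seldom release their dyskerin, so extra mRNA is unlikely to help. All nine constructs could look equally defective. Dyskerin does accumulate in embryos, so I will start there.

First, I will inject wild type at the one- or two-cell stage, with tagged fibrillarin as a positive control. The customary 100–500 pg is only a starting range, and I will settle on the lowest dose I can see clearly. I will image about a day later, after gastrulation, when nucleoli have formed.

Second, I will subtract background and divide nucleolar by nucleoplasmic intensity in unwashed nuclei. Wild type must be clearly above one before I score any variant.

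Third, since the oocyte evidence is thin and the exchange explanation is untested, I will use Tuesday's ovary as a check. Wild type and control each get about 1 ng and one to three days. I will measure nuclei isolated under oil. If nucleoplasmic glow hides the nucleoli, I can let other nuclei drain for 20 minutes in oocyte Ringer's solution, for pictures only.

Fourth, I will compare the variants with wild type in sibling embryos at matched expression, confirming that each fusion is intact and nuclear. I will note which substitutions affect partner-binding sites and which lie in disordered regions, and keep those separate in any further constructs.

Finally, I will fuse red-tagged versions of the weakest variants to an anti-GFP nanobody. Recruitment by GFP-fibrillarin would show that they can still enter the compartment. The shortlist will come from the embryo ratios.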